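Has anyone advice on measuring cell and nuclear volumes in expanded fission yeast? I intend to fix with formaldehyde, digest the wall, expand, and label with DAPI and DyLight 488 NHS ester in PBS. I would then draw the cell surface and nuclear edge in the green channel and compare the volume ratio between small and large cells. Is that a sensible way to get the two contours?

An NHS ester image is a map of where dye ends up in the gel, and that can depend on the staining solution as well as the specimen. Expanded, formaldehyde-fixed Plasmodium falciparum schizonts are a clear example. Your dye in PBS lights up their protein-dense organelles, but in 3% BSA/PBS it outlines the nuclear membrane, the parasite plasma membrane and the host red cell membrane. Dye-coupled albumin might collect at membranes, or albumin might use up free dye and shift the balance of labelling.

Most people omit BSA because the ester reacts with its amines, and so would miss any improvement in contours. Yeast is a long way from a malaria parasite, and you could see a large change or none, so I would spend one gel finding out.

1. Expand and block a single gel, then cut it in half.

2. Make one solution of 10 µg/mL dye in PBS and another of 10 µg/mL dye in 3% BSA/PBS, each with DAPI. This is the step that counts. Blocking with BSA and then staining in PBS does not bring out the outlines in Plasmodium.

3. Incubate one half in each for 2.5 hours at room temperature under foil, then wash and re-expand both in the same way.

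4. Acquire stacks with matched laser power, gain and z-spacing, and view them on the same intensity scale.

5. Check whether you can follow the cell surface and the nuclear edge through successive planes, using DAPI to confirm which compartment is the nucleus. Judge by the clarity of the edges more than by overall brightness, and avoid describing any rim as a lipid stain.

6. Log the diluent for every stack and hold it constant across the comparison, since a change in edge contrast could alter your volumes.

If both contours are easier to follow in the albumin half, use 3% BSA/PBS for the volume series. If there is no gain, go ahead with PBS.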